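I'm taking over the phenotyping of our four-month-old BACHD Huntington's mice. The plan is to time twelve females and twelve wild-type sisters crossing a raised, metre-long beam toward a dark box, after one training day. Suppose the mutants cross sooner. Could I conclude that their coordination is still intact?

I'd be inferring one ability from a number that other tendencies also move, and a group strong in those tendencies can look gifted. In visual search, easily distracted people score highly for learning to ignore a location, partly because they have more distraction to overcome.

Here, urgency to escape or poor braking might cut crossing time. Those are untested ideas, but either could make me call impaired animals healthy.

So I couldn't conclude that. BACHD mice can cross faster while slipping more and performing poorly on the rotarod. The literature is mixed, and I need a pilot on our beam. I'll film crossings, count slips, compare times with a two-sided test and run the rotarod too. If quick crossings come with extra slips, I'll report poorer footing.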